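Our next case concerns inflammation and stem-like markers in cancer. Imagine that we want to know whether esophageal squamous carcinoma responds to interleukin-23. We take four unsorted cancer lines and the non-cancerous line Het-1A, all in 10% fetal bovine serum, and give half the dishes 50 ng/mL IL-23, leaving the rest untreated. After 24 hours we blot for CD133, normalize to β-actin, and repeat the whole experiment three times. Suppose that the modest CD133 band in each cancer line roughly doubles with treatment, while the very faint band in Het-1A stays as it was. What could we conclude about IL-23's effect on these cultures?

Comparing bands on a blot is most straightforward with a fairly uniform population and a signal comfortably within the linear range. Your cultures may depart from both conditions, so it is worth asking how much that matters.

An unsorted cancer line may contain a CD133-positive minority, and a lysate averages those cells with all the others. Could their outgrowth explain the rise? Their share of the culture would have to double in 24 hours, requiring roughly one extra division relative to their neighbors, or the loss of about half the negative cells. For lines already growing in serum, with doubling times of roughly a day or more, that much extra division is unlikely, and that much death would be obvious. Increased CD133 per cell is the likelier explanation. It could occur in already positive cells, in previously negative cells, or in both, but each would be a real response to IL-23.

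The Het-1A band is less secure quantitatively. Near background, a modest proportional change can be missed, and a single immortalized line cannot represent normal esophageal epithelium generally. This limits any claim of cancer specificity, but it does not weaken the treated versus untreated comparison within each cancer line, where the bands are measurable and the serum is matched.

You can therefore conclude that 50 ng/mL IL-23 roughly doubles CD133 protein relative to β-actin within 24 hours in all four cancer cultures, with no detectable change in Het-1A. These carcinoma lines do respond to IL-23. The blot does not establish that negative cells acquired CD133 or that any cells became functionally stem-like. If you want to pursue those questions, treat sorted CD133-negative cells and follow them by flow cytometry, then test sphere formation or tumor initiation.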